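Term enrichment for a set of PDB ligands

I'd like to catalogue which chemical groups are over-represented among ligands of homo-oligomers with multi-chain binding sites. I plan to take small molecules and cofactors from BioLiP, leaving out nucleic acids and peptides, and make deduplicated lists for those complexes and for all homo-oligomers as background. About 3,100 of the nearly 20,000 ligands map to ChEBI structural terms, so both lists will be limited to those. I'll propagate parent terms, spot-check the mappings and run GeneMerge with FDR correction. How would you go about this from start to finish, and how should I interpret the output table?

If your table turned out to mislead despite correct mappings and FDR control, I would look first at what was counted. Cofactors such as NAD, FAD and CoA share nucleotide groups and may favour multi-chain sites, so they could lift many terms together. After deduplication, however, each counts once, however many structures contain it. The common cofactors and their variants amount to roughly dozens of entries among 3,100, enough to drive a narrow term but less likely to produce a broad pattern. They are also real ligands, so their contribution belongs in the catalogue you want.

Deduplication has its own blind spot, since a ligand found in many proteins has more chances to enter the multi-chain list at least once. Most PDB ligands occur in very few entries, so I would expect this to matter mainly for terms dominated by ubiquitous metabolites. Shuffling site labels among protein families would show whether those terms are affected.

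I would go ahead as planned. Fix the database versions, define multi-chain sites from contacts in biological assemblies, and deduplicate by chemical identity, keeping the study list within the mapped homo-oligomer background. Propagate structural is_a parents, handle protonation variants consistently, and give GeneMerge the association, description, population and study files. Take care to read the FDR output, as it also reports a Bonferroni correction. For each term, tabulate both counts, fold enrichment, adjusted significance and the contributing ligands. A significant row means that the group is over-represented among distinct, ChEBI-mapped ligands of these complexes relative to those of all homo-oligomers. It says nothing about affinity or the unmapped 85% or so. Group nested terms sharing the same ligands into one finding, and rerun without cofactors in either list if you want to say whether a theme extends beyond them.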